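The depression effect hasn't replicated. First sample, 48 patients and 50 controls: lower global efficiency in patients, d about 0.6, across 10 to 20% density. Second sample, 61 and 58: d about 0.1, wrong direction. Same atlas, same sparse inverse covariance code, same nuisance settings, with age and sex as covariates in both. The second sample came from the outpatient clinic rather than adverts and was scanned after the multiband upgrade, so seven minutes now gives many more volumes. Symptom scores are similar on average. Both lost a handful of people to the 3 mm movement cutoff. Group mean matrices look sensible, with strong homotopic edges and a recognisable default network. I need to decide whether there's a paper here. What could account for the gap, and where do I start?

My best bet is that head motion inflated the first result. A 3 mm cutoff leaves plenty, your covariates don't include it, and graphical lasso is motion-sensitive at 10 to 20% density.

1. Start by comparing mean framewise displacement (FD) between groups in each sample. Refit with FD as a covariate, then censor above 0.2 mm, filtering respiration from the multiband motion estimates first. A shrinking d implicates motion. Also compare with and without global signal regression, done before fitting, since adding it as a node doesn't reduce motion effects.
2. Multiband changes noise and any data-driven penalty. Confirm equal achieved densities, then rerun with matched bandwidth and sampling.
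3. Clinic patients may be more medicated or chronic, so stratify by both.
4. Chance probably contributed, since the first interval spans roughly 0.2 to 1.0.

There is a paper as a non-replication, stronger if motion explains it. Report both samples with intervals, and try REST-meta-MDD if the gap remains.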